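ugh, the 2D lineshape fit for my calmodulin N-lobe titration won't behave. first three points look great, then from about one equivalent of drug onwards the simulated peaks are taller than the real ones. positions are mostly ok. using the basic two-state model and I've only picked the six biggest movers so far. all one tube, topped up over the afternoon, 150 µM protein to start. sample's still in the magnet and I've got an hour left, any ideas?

My first bet is dilution, since topping up one tube lowers every peak while barely affecting positions. Check that the fit uses the actual protein concentration at each point and scales intensities accordingly, including any changes in scans or receiver gain. Adding 75 µL to 500 µL costs 13% of the signal.

The quickest test is to plot the heights of five or six peaks that don't move. If they fall in line with the added volume, correct that and refit. If they fall further, suspect drug-induced aggregation or precipitation, or drifting shims and tuning. If they hold up after correction and only the movers are too short, you have extra exchange broadening. Trouble starting at one equivalent makes a second binding event a real contender, as calmodulin lobes can accommodate more than one hydrophobic drug molecule.

Use the hour on the sample, since fitting can wait. Spend ten minutes taking a 1D proton spectrum, ejecting to look for cloudiness, then retuning, shimming and checking the proton pulse. Repeat the last HSQC without adding anything. Recovered intensity points to the instrument, while further loss suggests that the sample is deteriorating. If it is clear and stable, use the remaining time for one large addition, to four or five equivalents or twice your current amount, solubility permitting. Peaks that change direction, or new ones that start moving, support a second site.

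Afterwards, spin the sample, look for a pellet, and check the pH and soluble protein concentration, bearing in mind that the drug may absorb at 280 nm. If the stock is in DMSO, run a matched solvent control another day.

Refit with 15 to 20 peaks, including small movers, which help separate signal loss from exchange broadening. If only binding-site peaks stay weak at saturation, the complex may be exchanging between bound conformations, so let their bound R2 values float and check later whether warming restores them. Only try two sites if the mismatch survives those corrections. If it turns out to be aggregation, keep the early points as provisional and repeat at about 50 µM protein.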